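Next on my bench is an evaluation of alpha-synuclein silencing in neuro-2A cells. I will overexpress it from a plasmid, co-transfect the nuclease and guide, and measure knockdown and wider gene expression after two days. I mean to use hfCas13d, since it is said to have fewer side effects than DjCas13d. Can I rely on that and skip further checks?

Yes, it is the right starting enzyme. For highly expressed targets in these cells, it knocks down comparably while affecting far fewer genes than DjCas13d, which commonly affects hundreds even without visible rRNA damage. But I can't skip checking. Outcomes aren't uniform across labs, and very abundant transgenes sometimes make hfCas13d suppress an untargeted reporter too. I'll give both enzymes the same spacer, add separately expressed mCherry, and compare each with its own non-targeting control at 48 hours. With sufficient silencing and no greater mCherry loss, I'll stay with hfCas13d.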